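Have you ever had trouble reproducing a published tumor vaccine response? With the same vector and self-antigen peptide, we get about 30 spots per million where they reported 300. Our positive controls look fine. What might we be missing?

A tenfold gap is a familiar problem with self antigens, where small protocol differences matter. My first suspect is weaker priming, since mitogen controls only show that the cells and plate work.

- The effective dose or schedule may differ. Check particles versus infectious units, route, boosting and harvest day, then confirm your lot's titer and insert expression. In tumor-bearing mice given a vector such as VSV, self antigen responses can take weeks to emerge, especially at lower doses. Your system may differ, but if you harvest around day 10, add a cohort with vector controls about 30 days after the last dose.
- The readout may differ. Spots per million purified CD8s can be about ten times spots per million splenocytes, which would explain your whole gap. Check this first, along with whether they expanded cells before plating.
- Your assay may miss weak responders. Try fresh cells at 250,000 to 500,000 per well and fresh peptide at 0.1 to 10 micrograms per milliliter. Check whether they used an anchor-modified version.
- The mice may differ in substrain, age, sex or tumor burden, so match these where possible.

The quickest experiment is five vaccinated tumor-free mice and five empty vector controls, tested against both your peptide and a known vector epitope. A weak vector response points to the lot or delivery, while a strong one points to insert expression, peptide, tolerance or harvest timing. The controls also show whether 30 is above background.

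Ask the authors for their working protocol and aliquots to compare side by side. If those also give 30, try a heterologous prime and boost.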